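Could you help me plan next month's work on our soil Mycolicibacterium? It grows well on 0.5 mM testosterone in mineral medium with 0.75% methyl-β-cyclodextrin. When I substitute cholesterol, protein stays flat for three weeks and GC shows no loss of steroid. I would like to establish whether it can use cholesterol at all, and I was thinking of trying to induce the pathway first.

Cyclodextrin is the only delivery you have tried, and its success with testosterone does not show that it suits cholesterol. Carrier needs vary with both strain and steroid, and solubility does not predict them.

Postpone induction. Run cholesterol with no carrier, with methyl-β-cyclodextrin and with 0.05–0.5% tyloxapol, at tolerated levels, because one carrier cannot stand in for the other. For each, compare protein against an inoculated steroid-free control and whole-culture cholesterol against an uninoculated control. If growth and removal reproducibly coincide in any condition, your strain uses cholesterol.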